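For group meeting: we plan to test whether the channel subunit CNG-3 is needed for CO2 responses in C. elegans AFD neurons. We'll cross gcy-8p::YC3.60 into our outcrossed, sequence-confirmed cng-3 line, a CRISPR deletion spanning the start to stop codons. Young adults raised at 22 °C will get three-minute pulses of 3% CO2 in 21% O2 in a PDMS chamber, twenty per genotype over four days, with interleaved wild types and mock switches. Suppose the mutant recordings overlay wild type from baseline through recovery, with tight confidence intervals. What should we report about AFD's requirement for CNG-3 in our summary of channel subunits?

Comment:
An overlay would only be informative if the mutants really lack the protein, so we should ask whether any CNG-3 could still reach AFD. With everything from start to stop deleted, there is no truncated product or alternative isoform to make, and no decaying coding transcript to provoke upregulation of relatives. Maternal carryover would be gone in an established homozygous line, which ordinary genotyping after the reporter cross gives us.

Next, could the measurement make different responses look alike? A saturated indicator might flatten a difference at the peak, but we are supposing agreement at baseline, on the way up and throughout recovery, where YC3.60 would be within its working range. PDMS does take up and release CO2, softening the pulse edges, but both genotypes experience the same pulse, and three minutes is ample. Mock switches account for flow and movement, while interleaving over four days covers drift. With tight intervals from twenty animals each, a substantial defect has little room to hide.

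We might also wonder whether the remaining subunits, particularly TAX-2 and TAX-4, form a working channel in its absence, or whether some of the calcium signal is relayed from other neurons. Either could be true, and either would explain why CNG-3 is dispensable without contradicting that it is. They would matter if we claimed that CNG-3 is absent from the native channel or never contributes, but our question is about requirement. Likewise, AFD's sensitivity to rearing temperature and stimulus strength is handled by stating our conditions, and any role in thermosensation is a separate matter.

We should report that CNG-3 is not required for AFD calcium responses to 3% CO2 in 21% O2 in young adults raised at 22 °C, showing the overlaid traces and their confidence intervals. Given those data, we would be confident in that entry, and it could go into the subunit summary without further experiments.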